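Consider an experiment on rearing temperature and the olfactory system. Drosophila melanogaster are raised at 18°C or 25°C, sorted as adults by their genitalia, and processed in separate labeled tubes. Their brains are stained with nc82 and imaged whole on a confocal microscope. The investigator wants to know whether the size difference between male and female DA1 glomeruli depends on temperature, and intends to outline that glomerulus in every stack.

Measure DA1 directly, as intended. Code the files so that the person tracing knows neither sex nor temperature. Outline the glomerulus in successive slices, sum the areas, and multiply by the slice spacing. Average the left and right volumes so that each fly contributes one observation. Then model log volume using sex, temperature and their interaction. The interaction estimates how the male-to-female ratio changes. Because temperature affects overall growth, also report DA1 relative to total antennal lobe volume.

Relying on glomeruli becomes a weakness when the sex of a brain is unknown and must be inferred from its image. For that task, the male-enlarged arch, ring and lateral junction of the protocerebrum provide stronger evidence and should be examined first.

In this experiment, sex was established from the intact animals and preserved by the tube labels. DA1 is the outcome of interest, and overlap between male and female volumes cannot put any fly in the wrong group. That overlap is ordinary biological variation, which the confidence interval for the interaction will reflect.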